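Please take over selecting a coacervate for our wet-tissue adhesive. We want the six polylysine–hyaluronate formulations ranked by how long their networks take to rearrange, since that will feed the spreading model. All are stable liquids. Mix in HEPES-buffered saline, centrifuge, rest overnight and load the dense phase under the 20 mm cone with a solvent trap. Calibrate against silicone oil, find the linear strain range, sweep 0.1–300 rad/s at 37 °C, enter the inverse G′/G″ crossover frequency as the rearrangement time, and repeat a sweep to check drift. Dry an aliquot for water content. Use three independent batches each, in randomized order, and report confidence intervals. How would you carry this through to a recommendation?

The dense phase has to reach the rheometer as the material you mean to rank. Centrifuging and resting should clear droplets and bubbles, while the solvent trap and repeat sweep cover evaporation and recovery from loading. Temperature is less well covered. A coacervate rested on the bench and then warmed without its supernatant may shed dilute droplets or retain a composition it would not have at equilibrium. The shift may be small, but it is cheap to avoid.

The larger question is which motion the crossover times. Its inverse is the relaxation time if the liquid has only one, and being a stable liquid does not guarantee that. Polylysine and hyaluronate chains can relax their shapes quickly while their network of contacts rearranges more slowly. The fast motion still dissipates energy where the network is already elastic, holding G″ above G′ until a much higher frequency. Adding two well-separated Maxwell modes shows that once the fast one has more than about a quarter of the slow one's viscosity, the inverse crossover lies nearer the fast time.

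A single clean crossing could therefore give your spreading model a time severalfold too short, by a different factor for each formulation, and scramble the ranking. The low-frequency ratio G′/(ωG″) would not cure this, since it averages the two times by viscosity.

I would make two changes. First, separate and rest the phases at 37 °C. Second, fit both moduli from each sweep simultaneously to two Maxwell modes, checking whether one suffices, and enter the slower time. Report its confidence interval across batches, treating it as unresolved if its inverse falls outside the reliably measured frequencies. Rank on that time and recommend the formulation whose value best suits the spreading model.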